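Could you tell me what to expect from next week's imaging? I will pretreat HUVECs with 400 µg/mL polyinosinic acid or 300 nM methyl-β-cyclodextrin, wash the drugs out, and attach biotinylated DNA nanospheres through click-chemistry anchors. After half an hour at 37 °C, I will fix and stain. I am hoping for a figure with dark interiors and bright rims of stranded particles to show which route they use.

Expect the rims to dim along with the interiors. With that order of additions, both drugs lower both signals on HUVECs, and click anchors do not prevent it. Why the surface signal drops is unknown. A dark interior will not establish a block, since cells that bind less have less to take in.

Plan the figure around three readouts: outside particles, inside particles and cell number. After fixation, label the outside with streptavidin-AF488. Wash thoroughly, permeabilise, label the inside with streptavidin-AF647, and add a nuclear stain. Report each channel per cell and per cell area, relative to the same channel in vehicle wells. Do not compare green brightness directly with far-red brightness.

Look at the cells before interpreting anything. If they have thinned out or shrunk, reduce the dose or soften the washes and run it again. If they are healthy but their rims are fainter, I would first try less anchor or fewer particles on vehicle cells to reproduce that surface level. Call entry impaired only to the extent that treated cells still contain less, and otherwise leave the route open.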